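A hasty reader, seeing strong inositol phosphate signalling after knockdown of the receptor US28, would decide that the receptor hardly matters. In fact, removing nine tenths of it can leave about half the signal, probably because a small amount almost fills the capacity of the downstream machinery.

The same reader would pass a mutant worm as healthy because stimulating its nerves gives a normal calcium peak in muscle. Transmitter release may nevertheless be badly impaired, with the muscle probably making up the difference. Neither output falls in step with its source.

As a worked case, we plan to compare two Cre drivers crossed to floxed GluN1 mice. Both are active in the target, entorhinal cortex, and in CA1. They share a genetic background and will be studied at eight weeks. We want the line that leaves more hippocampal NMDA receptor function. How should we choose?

Ranking requires a measure that separates slight losses from large ones, and any measure near its ceiling will produce a false tie. Chromogenic staining corresponds to the US28 signal, since the remaining cells probably supply most of the visible darkness. Maze performance corresponds to the muscle response, lying far downstream of the defect. Either could make a heavily deleted line seem acceptable.

A slightly paler CA1 with normal behaviour may conceal loss of NMDA currents in around half the neurons, a provisional figure that cannot predict either line. Because recombination occurs separately in each cell, choose by counting. In several mice per line and floxed controls, record spontaneous currents near −77 mV, omitting magnesium and adding glycine and GABA blockers. Call cells negative when 20 µM NBQX removes all their events, and positive when slow events persist until 50 µM D-AP5 is added. Compare negative fractions, with intervals that allow for clustering by animal.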